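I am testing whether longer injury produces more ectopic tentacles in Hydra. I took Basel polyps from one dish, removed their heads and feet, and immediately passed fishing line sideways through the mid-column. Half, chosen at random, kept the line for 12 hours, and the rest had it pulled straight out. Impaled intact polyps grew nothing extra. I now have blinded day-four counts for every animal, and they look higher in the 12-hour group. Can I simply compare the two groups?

Ectopic tentacle counts reflect wound duration only when the strain can respond and inhibition has been removed. They can mislead in AEP, which induces Wnt genes without making ectopic heads, or at aboral wounds suppressed by a regenerating oral end. You used Basel with transverse wounds and both ends removed, so neither concern applies.

Go ahead with your comparison. Treat each polyp as one observation, keep the zeros, and run a permutation test on the difference in mean counts. Report that difference with a confidence interval as the effect of prolonged impalement.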